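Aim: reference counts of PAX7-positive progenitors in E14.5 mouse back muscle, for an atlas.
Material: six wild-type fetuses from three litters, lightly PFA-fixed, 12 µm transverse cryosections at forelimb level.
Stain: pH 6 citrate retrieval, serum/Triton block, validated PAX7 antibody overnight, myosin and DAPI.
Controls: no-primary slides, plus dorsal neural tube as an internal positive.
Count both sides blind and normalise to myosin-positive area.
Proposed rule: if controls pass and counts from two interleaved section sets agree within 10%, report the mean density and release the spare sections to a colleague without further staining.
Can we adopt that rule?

Agreement between interleaved sets shows that sampling and counting are repeatable, but both sets share the same fixation and stain. A wrong density could therefore pass the rule only through a shared bias, and the question is whether these materials make one likely enough to justify holding the spare sections.

The strongest candidate is missed dim nuclei, since a bright dorsal neural tube does not prove that every muscle progenitor is detected. However, fetal progenitors express PAX7 robustly at E14.5, light fixation limits epitope masking, and citrate retrieval suits this antigen. Triton and an overnight incubation should give a validated antibody access throughout a 12 µm section. The positive tissue also sits in the same section and receives identical treatment. Little here suggests a substantial undetected population.

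Overcounting is the next possibility. If the antibody is a mouse monoclonal, the secondary could detect endogenous immunoglobulin, and fetal blood cells can autofluoresce. Both would appear on the no-primary slides, and neither usually resembles a nuclear signal coinciding with DAPI. Genuine PAX7 staining in the neural tube is anatomically separate from the myosin-marked muscle, so it should not enter the counts.

The denominator could mislead if muscle were too immature to outline, but back muscles at this stage contain well-formed, myosin-rich primary fibres. Nuclei cut at the section surfaces make profile counts higher than true cell numbers, yet that does not invalidate a density described as counts per myosin-positive area in 12 µm sections. A fixed axial level limits regional variation, blind bilateral counting limits observer bias and the effect of oblique cutting, and three litters keep a single unusually advanced pregnancy from defining the result.

None of these routes leaves a specific doubt that further staining would resolve. Repeating the stain would mostly remeasure the precision already established by the two sets, while delaying the colleague's work.

Adopt the rule as written. If the controls pass and the sets agree within 10%, report the mean density and release the spare sections.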